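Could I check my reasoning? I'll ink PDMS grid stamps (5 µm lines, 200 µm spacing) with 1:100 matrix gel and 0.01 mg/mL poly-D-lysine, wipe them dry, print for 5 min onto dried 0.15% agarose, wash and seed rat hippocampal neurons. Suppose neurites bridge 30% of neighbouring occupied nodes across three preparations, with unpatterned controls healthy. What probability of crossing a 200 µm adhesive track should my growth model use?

It's tempting to enter 0.3, but a bridge needs two things: a continuous adhesive track must exist, and a neurite must grow along it. Your model asks about the second, while your count measures both together.

Could broken tracks be common enough to matter? You're wiping a dilute ink off a stamp with 5 µm features, then transferring what remains onto a surface chosen because proteins stick to it poorly. That can work, but nothing here shows that the lines are continuous, and a bare stretch of roughly ten to a few tens of micrometres could stop a growth cone. Occupied nodes only show that adhesive reached the nodes. Healthy unpatterned controls show that the cells can grow, and three preparations could all share the same printing fault. Also, hippocampal axons on a good substrate usually cover 200 µm within a few days, so 30% in an established culture would make me suspect the print.

If neurites don't cross breaks, the bridged fraction is about the fraction of intact tracks times the probability of bridging an intact one. Perfect printing with 30% bridging fits your result, but so does a third of the tracks being intact with 90% bridging. Those would give very different models.

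To separate them, add fluorescent poly-lysine to the ink, image the grid after washing, and score bridging at a fixed culture age only between occupied nodes joined by an unbroken line. If your model works per neurite, count the neurites that enter a track and the fraction that reach its far end, since a pair of nodes can get several attempts.

You can't yet assign a crossing probability. Use 0.3 only as the connection yield of this printing process, and until you have the intact-track count, run the model with per-link probabilities from about 0.3 to 1.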